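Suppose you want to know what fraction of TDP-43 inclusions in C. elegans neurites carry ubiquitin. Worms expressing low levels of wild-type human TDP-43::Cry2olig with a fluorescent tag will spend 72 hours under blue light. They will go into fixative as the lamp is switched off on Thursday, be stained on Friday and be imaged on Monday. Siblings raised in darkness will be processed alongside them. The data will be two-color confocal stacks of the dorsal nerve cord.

A gap between induction and measurement matters when the animals spend it alive in the dark. Neurite inclusions of this kind persist for six hours with no recovery in a one-minute photobleaching test, yet they fade and are gone after roughly twelve. Results differ between laboratories, so anyone assaying living worms should start at lights-off, finish within six hours and confirm that window by counting inclusions over time in their own strain.

These worms, however, are fixed as illumination ends. Monday's images will show the neurites as they were on Thursday, so no dark time course is needed and ordinary immunostaining will serve.

1. Have the fixative ready before the 72 hours are up, and fix the illuminated worms at lights-off as planned. Collect their siblings under red light and fix them in the same way.
2. Permeabilize, block and stain both groups together. Choose a secondary antibody whose dye is well separated from the fusion's tag, and include a sample without primary antibody to measure background.
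3. Store the mounted slides cold and protected from light.
4. Image the same length of intact dorsal cord in each animal, keeping the settings constant and acquiring the channels sequentially.
5. Code the files, then outline inclusions using only the fusion's channel, so that the ubiquitin signal cannot influence which objects are chosen.
6. Score each inclusion against a ubiquitin threshold set in advance. For each worm, divide the number of positive inclusions by the total number of inclusions.
7. Summarize those fractions across animals, and use the siblings to show how many puncta are present without illumination.

The result describes ubiquitin labeling at the end of induction, which answers the question asked. Keep the Thursday-to-Monday schedule.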